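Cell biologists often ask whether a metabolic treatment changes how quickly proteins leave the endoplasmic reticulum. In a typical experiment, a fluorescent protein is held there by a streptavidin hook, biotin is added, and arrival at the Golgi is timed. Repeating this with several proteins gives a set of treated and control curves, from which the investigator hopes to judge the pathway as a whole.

Each curve records release and transport together. If treatment slows biotin uptake or unhooking, every hooked protein arrives late, however many are tested. Compare treated and control cells in two further ways. Time a self-aggregating FKBP cargo freed by synthetic ligand, and measure accumulation of natively tagged ERGIC-53 in new peripheral puncta, an export proxy requiring no trigger. Infer general slowing only when all three approaches show it. After prolonged starvation, these two can look normal while a hooked reporter lags. The reason remains unknown, so follow your own treatment over time.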